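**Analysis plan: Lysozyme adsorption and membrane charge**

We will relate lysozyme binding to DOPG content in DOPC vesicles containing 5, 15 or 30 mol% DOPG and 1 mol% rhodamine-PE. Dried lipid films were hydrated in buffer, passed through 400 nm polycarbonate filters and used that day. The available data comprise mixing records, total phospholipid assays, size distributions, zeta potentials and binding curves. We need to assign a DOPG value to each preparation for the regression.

These vesicles went directly from hydration and extrusion into the assay, so their mixed proportions are suitable values for the regression. Starting ratios become misleading when small vesicles are fused inside fluorinated-oil droplets and then released, which preferentially retains DOPG over DOPC and rhodamine-PE. Our preparation has no such stage, and hydration and extrusion are not expected to shift these proportions detectably.

The analysis will therefore proceed in the usual way.

1. We will assign 5, 15 and 30 mol% DOPG from the mixing records.
2. We will express bound lysozyme per mole of assayed phospholipid, which accounts for any overall loss of material in the extruder.
3. We will confirm that sizes are comparable and that zeta potential, measured in one buffer, grows more negative as DOPG increases.
4. We will fit the same binding model to each preparation and regress its parameters on DOPG content, treating independently prepared films as replicates.

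The report will give confidence intervals and describe the compositions as nominal mole percentages.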